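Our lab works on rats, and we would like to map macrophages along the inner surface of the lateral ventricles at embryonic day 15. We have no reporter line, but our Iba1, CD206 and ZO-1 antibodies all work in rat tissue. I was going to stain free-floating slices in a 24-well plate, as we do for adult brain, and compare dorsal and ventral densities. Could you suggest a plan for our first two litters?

Seal each slice in agarose before it goes into a well. In mouse embryos these cells cling to an exposed surface and come off in patches during processing, which could give you a false dorsal–ventral difference. Cryosections on slides also lose them.

Start with 4% paraformaldehyde, embed the unopened brain in 2–3% low-melting agarose near 37°C, and cut 500 µm vibratome slices. Most importantly, drop more agarose onto every slice straight away, before any avoidable rinse. Rest a coverslip on top until the gel firms, then take it off.

Apply all three antibodies through the gel, trying incubations of one to three days. Image below the cut faces, wherever signal stays even with depth, and report attached macrophages per area of ZO-1-labeled surface. Keep unattached cells in their own column.

Support for this approach is slim and comes from reporter mice, so rats, ventral regions and Iba1 counting all need checking. Use your first litter as a pilot, watching for bald areas, clumps and cells gathering on the glass.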